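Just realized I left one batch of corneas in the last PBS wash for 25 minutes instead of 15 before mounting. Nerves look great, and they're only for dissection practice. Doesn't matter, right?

Right, it doesn't matter. An extra ten minutes in PBS won't harm fixed, stained corneas, and it would be fine for experimental samples too. Carry on as usual.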